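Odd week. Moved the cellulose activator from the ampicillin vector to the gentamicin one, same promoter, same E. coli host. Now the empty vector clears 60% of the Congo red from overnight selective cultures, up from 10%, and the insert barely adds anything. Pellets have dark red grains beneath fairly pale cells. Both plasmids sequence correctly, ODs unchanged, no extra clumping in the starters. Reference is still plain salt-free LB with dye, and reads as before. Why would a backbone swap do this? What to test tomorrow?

My bet is that the gentamicin is precipitating the dye. Gentamicin is a polycation and Congo red is an anion, so they can form an insoluble complex, especially in salt-free medium. That fits dark grains beneath pale cells, and your antibiotic-free reference would miss it. With much of the dye already gone, the insert has little room to show an effect.

Tomorrow I'd do the following.

1. Set up cell-free tubes of salt-free LB and dye with no antibiotic, ampicillin, and gentamicin at half, one and two times your working concentration. Spin and read aliquots at 490 nm after an hour, then after the usual overnight incubation. Red grains and lost absorbance only with gentamicin would settle it.

2. In parallel, wash selective starters of the empty-vector and insert strains and inoculate dye medium without antibiotic. This is the likely fix, since most plasmids survive one unselected overnight. Check retention by plating with and without gentamicin.

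3. Include the old ampicillin pair and the plasmid-free host in that same medium. Both empty vectors should sit near 10%, with the insert effect restored.

If you need continuous selection, grow with gentamicin but no dye, then wash the cells and bind Congo red in buffer for an hour at matched biomass. Just adding gentamicin to the reference won't rescue the assay, because precipitation still competes with the cells for dye. For the same reason, repeat this week's measurements rather than subtracting the background.

If the cell-free tubes stay clear of sediment, try filtered spent medium with dye, since growth changes the pH and composition. Only if washed empty-vector cells still bind heavily would I suspect stress-induced matrix, which you can check for cellulose on calcofluor plates. If the background recovers but the insert stays weak, compare the backbones' copy numbers, and use the ampicillin version meanwhile.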